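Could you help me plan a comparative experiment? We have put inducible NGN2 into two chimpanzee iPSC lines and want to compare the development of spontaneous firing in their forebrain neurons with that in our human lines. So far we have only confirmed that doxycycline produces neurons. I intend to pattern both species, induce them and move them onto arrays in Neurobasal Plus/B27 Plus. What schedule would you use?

I would hold back the Plus medium until a week after replating. In human NGN2 neurons, immediate exposure promotes posterior identity despite forebrain patterning. The cells fire anyway, so if your species differ in sensitivity, you could mistake a difference in brain region for an evolutionary difference in activity.

Start with six days of 500 nM LDN193189 and 1 µM each of PD0325901 and IWP2. Once you see PAX6 and FOXG1 with scant SOX10, wash and give two days of 2 µg/mL doxycycline. Keep those stages separate. Seed the arrays in regular Neurobasal with B27 without vitamin A, along with your replating additives and doxycycline. Change to Plus on day seven, and record for at least seven weeks.

This timing comes from a handful of human lines, and I cannot promise that it transfers to chimpanzee. For every line, set aside wells that get Plus from seeding, from day seven or not at all. Measure FOXG1, TBR1, HOXA1 and PRPH at two weeks, and compare firing only when both species show similar forebrain profiles.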